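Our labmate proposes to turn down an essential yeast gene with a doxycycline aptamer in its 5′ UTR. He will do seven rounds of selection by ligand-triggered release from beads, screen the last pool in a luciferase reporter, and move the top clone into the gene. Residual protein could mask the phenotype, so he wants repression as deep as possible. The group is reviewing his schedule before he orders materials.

Capture-SELEX is the right starting point, but its top clone need not be the library's best. Capture can miss a rare doxycycline aptamer that regulates about sevenfold in yeast, while readily supplying threefold switches. This is known for one library, where the missed RNA hybridises weakly to the capture strand, probably explaining its scarcity.

The schedule needs a loading test first. He should label a known aptamer whose structure pairs up his docking sequence, plus an RNA that captures well, and apply equal amounts to separate bead portions.

A large deficit for the folded aptamer would show that his conditions disfavour such RNAs, without proving that a better switch exists. Given his need for deep repression, that justifies trying ten rounds on immobilised doxycycline in parallel. After presorting for expression without drug, he should assay about 100 clones each from column rounds 6, 8 and 10, even if those pools look inactive, alongside capture rounds 5 and 7.

We approve the capture work now, and the column only if the folded control loads much worse.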